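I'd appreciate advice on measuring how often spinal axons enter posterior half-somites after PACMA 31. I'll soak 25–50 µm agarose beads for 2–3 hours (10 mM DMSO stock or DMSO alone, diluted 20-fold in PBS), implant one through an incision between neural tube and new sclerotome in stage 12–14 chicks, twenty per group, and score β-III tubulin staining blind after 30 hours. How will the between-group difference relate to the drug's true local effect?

The obvious reading is that the excess of posterior entry in drug-treated embryos estimates the local effect of PACMA 31 as delivered by the bead. Axons normally keep to the anterior half-somite, so the background should be low and stray axons easy to recognise.

The main thing that could undo this is the operation. An incision or a bead can disturb the sclerotome and let axons stray, and your soaking solution contains 5% DMSO alongside 500 µM drug. However, both groups get the same incision, bead and solvent, so their contribution is accounted for by the comparison. To distort it seriously, the surgery would have to differ between groups or cause so much posterior entry that the drug had little room to add more. A 25–50 µm bead is small beside a somite roughly 100–150 µm long, making such wholesale disruption unlikely, and your control rate will show it directly. Randomising embryos and interleaving the operations will keep stage and technique balanced.

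The bead holds little drug, and exposure will decline with time and distance. PACMA 31 inhibits protein disulfide isomerase covalently, though, so its action outlasts the free compound until the enzyme is replaced. This defines the treatment you are testing, which is a local pulse whose effect may be smaller than that of complete, sustained inhibition.

The straightforward reading therefore holds, and the difference is a fair estimate of the local effect of this dose. Score a predefined set of segments next to the bead, count each embryo once, and report both proportions and their difference with a confidence interval. With twenty embryos per group, the 95% interval will be roughly 20–30 percentage points either way, so a large effect should be clear, while a small one could be missed.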